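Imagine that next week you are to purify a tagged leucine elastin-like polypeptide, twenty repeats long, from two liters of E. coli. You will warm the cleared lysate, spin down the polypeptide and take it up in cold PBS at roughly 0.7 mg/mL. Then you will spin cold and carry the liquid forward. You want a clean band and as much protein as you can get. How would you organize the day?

Think about the tube you would normally toss after that cold spin. You treat its pellet as rubbish because you expect your product to have dissolved. With eighty or a hundred and sixty leucine repeats, it does, near five degrees. But we know of a tagged twenty-repeat version that is still aggregated after heating and several minutes at that temperature. Whatever remains precipitated goes in the bin.

Will yours do that? Different labs get different answers, so rehearse with a little lysate. Warm it, spin it, and resuspend at your working concentration in ice-cold buffer. Give it thirty minutes of gentle mixing on ice, then spin cold. Your gel needs three lanes: unheated material, supernatant and pellet.

A product band that returns to the supernatant means you can carry on normally. A heavy one in the pellet calls for less time warm and bath sonication on ice before the cold spin. Remember that your bench counts as warm, because assembly can start at fifteen to twenty degrees. Commit the two liters after the rehearsal gives you your protein back.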